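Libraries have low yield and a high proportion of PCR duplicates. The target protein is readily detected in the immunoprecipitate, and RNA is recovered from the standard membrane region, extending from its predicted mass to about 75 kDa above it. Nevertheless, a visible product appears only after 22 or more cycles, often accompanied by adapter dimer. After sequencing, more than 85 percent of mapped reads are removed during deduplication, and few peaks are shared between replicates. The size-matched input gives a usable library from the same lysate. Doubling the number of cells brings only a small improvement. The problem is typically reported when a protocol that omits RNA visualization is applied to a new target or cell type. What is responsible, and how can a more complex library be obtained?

The likeliest cause is that too little RNA is crosslinked to the immunoprecipitated protein. A western confirms protein recovery only, and extra PCR cycles simply copy the same few molecules. The usable input suggests that the shared library reagents work.

Visualize the RNA across the whole lane in a pilot, using radiolabeling, an infrared adapter or biotin labeling. Include an RNase titration, a no-UV sample and a known binder such as hnRNP C.

- If signal is weak at every RNase dose, optimize crosslinking. Try 150 to 400 mJ/cm² at 254 nm on a thin, cold cell layer with the medium removed. If that fails, try 4-thiouridine with 365 nm irradiation.
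- If signal stays tight against the protein even at low RNase, the fragments are too short. Reduce digestion and add RNase inhibitor, since endogenous activity varies between cell types.
- If signal lies above the excised region, increase digestion and cut according to observed migration.
- If a strong smear is present in the right place, check dephosphorylation, on-bead adapter ligation and cleanup losses.

A band that stays outside the region at high RNase is occasionally a minor form or fragment of the target. If it matches a band on a long western exposure, excise it separately. Keep the standard region too, since faint labeling can hide bound RNA. For smaller bands, add protease inhibitors to check for cleavage after lysis.

Once signal is good, pool several immunoprecipitations, choose the cycle number by qPCR and remove dimer by size selection. Deeper sequencing will not rescue the existing libraries. If only the positive control gives UV-dependent signal, the target may bind indirectly or crosslink poorly, and formaldehyde RIP or an editing-based method is a better option.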